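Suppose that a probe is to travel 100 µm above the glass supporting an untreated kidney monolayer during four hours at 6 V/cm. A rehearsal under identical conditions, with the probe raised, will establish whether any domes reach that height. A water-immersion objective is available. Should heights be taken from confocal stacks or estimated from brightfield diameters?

Axial distortion is the usual concern, but water immersion closely matches the medium's refractive index. More subtly, the stimulus can move the tissue that anchors the structures being sized, so size need not reflect pumping. Migrating monolayers deflate domes that would otherwise inflate in a field, probably by disrupting their rims.

That may well happen here, but it misleads only when transport is inferred. Clearance depends on how tall the untreated domes actually stand, whatever the reason, so there is no need to stall migration.

Use confocal stacks, because domes of equal diameter can differ in height. Image along the probe's path from baseline to the end of stimulation, and compare the tallest apex with the 100 µm limit.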